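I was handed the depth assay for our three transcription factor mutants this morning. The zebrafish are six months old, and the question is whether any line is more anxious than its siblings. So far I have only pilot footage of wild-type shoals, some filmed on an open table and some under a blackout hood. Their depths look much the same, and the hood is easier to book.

I can't choose the hood on that basis, because wild types can be indifferent to a change that transforms mutants. Cover could erase strong bottom-dwelling, while using only the table could miss surface-dwelling. The evidence for this is narrow, so I'll check directly. Every line gets both the hood and the uncovered mid-room table, in counterbalanced order, with tank, water depth and brightness matched. I'll average occupancy of each third by shoal and test whether the gap from wild type changes between setups. Any negative must exclude a meaningful effect in both.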